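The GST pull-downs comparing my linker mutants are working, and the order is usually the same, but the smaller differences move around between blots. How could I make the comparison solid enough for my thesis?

I'd keep the pull-downs as evidence for the large effects and measure Kd values for the close mutants. Washing lets complexes dissociate and blotting adds its own noise, so differences under about twofold rarely hold steady.

Fluorescence polarisation is a good choice if one partner is small enough to serve as a labelled tracer. Otherwise use biolayer interferometry or SPR, or ITC if protein is plentiful. Run about 12 concentrations spanning tenfold either side of the Kd, three times, with at least two protein preparations. Cleave the GST from any partner in solution, because its dimerisation can inflate apparent affinity.

Without those instruments, use a supernatant depletion assay. Hold the prey well below the Kd, titrate the bead-bound bait while keeping total beads constant, then spin and measure what remains unbound, without washing.

If you must stay with pull-downs, use subsaturating prey and identically timed washes, with every mutant, wild type and GST alone on each gel. Use fluorescent detection within its linear range, normalise to recovered bait, and do four or five independent repeats. Analyse the log values by ANOVA with experiment as a blocking factor, and show every point with confidence intervals. Mutants that still swap places can be reported as indistinguishable in this assay, which is a perfectly defensible thesis result.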